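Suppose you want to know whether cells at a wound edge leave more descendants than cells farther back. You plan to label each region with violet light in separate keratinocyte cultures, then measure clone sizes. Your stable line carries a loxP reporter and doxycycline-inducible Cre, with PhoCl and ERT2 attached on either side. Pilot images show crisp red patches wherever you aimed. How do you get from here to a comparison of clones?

Every clone you count must have been founded by the light, and those patches do not establish that. PhoCl can change colour while doubly caged Cre produces no recombination. One plausible reason is that cutting either side leaves the other anchored.

So change the order of the parts. Begin with full-length Cre, leave its N-terminus bare, and follow it with one PhoCl and two ERT2 domains joined by a short flexible linker. You keep two anchors, but lose both with one cut.

Now deal with leak, because a clone founded in darkness could have started anywhere. Try 2-10 nM doxycycline for 24 hours, wash it away and illuminate promptly. Five to six days later, measure switching in untreated, light-only, doxycycline-only and doubly treated cultures. Calculate (doubly treated − untreated)/(doxycycline-only − untreated), and take the best ratio that gives enough clones.

Experience with this design is limited, so let those controls decide whether it suits keratinocytes. Compare edge and interior only when light-induced clones clearly outnumber background ones.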